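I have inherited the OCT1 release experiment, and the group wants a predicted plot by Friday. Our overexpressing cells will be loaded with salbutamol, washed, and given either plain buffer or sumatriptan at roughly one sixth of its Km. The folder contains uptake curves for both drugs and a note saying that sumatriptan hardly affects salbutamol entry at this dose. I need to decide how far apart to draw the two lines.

I must measure retained salbutamol directly, with and without sumatriptan, at 0, 0.5, 2, 5 and 10 minutes, and plot the treated-to-buffer ratio. Empty-vector cells will check OCT1 dependence.

Low occupancy and unaffected entry tempt me to draw overlapping lines, but neither describes export. Sumatriptan could collect inside and hinder it, roughly doubling retention by two minutes. I will sketch that possibility above the control and label it provisional, because the evidence covers only dobutamine as the probe. Salbutamol might instead leave faster or be unaffected.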